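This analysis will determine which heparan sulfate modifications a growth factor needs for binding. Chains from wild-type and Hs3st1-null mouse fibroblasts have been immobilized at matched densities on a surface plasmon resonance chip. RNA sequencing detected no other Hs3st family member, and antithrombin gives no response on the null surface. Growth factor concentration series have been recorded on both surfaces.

The usual first move would be to compare affinities and read a tie as independence from 3-O-sulfation. However, the null surface may retain most of that modification, since antithrombin detects only some motifs and missing transcripts do not establish missing products. Because retention is poorly characterized, we will measure both preparations by LC-MS/MS after heparin lyase I and II digestion, using isotope-labeled standards and including 3-O-sulfated tetrasaccharides. Equal affinities will exclude a requirement only for structures shown to be lost. Without those measurements, we will report only that Hs3st1-dependent, antithrombin-binding sites are dispensable.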